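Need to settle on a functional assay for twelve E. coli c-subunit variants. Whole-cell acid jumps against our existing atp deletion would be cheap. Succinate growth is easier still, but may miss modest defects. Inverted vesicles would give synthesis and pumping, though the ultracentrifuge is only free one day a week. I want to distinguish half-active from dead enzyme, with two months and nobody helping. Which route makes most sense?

I'd use inverted vesicles, with succinate growth as a quick first screen. Half-active enzyme can support nearly normal growth, and whole-cell acid jumps are too sensitive to permeability and background metabolism to resolve twofold differences easily. They also need a parallel glucose pulse for each strain, since a starved deletion may read flat because it can barely make ATP by any route. Vesicles freeze well, so one ultracentrifuge day a week is enough.

1. In the first two weeks, compare all twelve on succinate and glucose minimal plates, and establish the vesicle assays with wild type and the empty-vector deletion. Use the same host and plasmid backbone throughout.
2. Over the next four weeks, prepare six variants plus wild type weekly, rotor permitting, to get two independent preparations each. Grow 500 mL cultures beforehand and freeze the pellets. French press in 50 mM MOPS, 10 mM MgCl₂ and 10% glycerol at pH 7.5, clear the debris, and spin at about 150,000 g for an hour. Wash once, snap-freeze single-use aliquots and store at −80 °C.
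3. Make initial synthesis rate your main measurement. Start with 2 mM NADH, 0.2 mM ADP and 5 mM phosphate in aerated buffer, measure ATP with luciferase, and subtract a CCCP control. Ap5A helps if adenylate kinase raises the background.
4. Check ATP-driven pumping by ACMA quenching, treating it as semiquantitative because it saturates. NADH-driven quenching will flag leaky membranes.
5. Blot the membranes for the beta subunit to help separate poor assembly from poor turnover. Keep the last fortnight for third preparations of the intermediate variants.

Before starting the panel, mix wild-type and deletion vesicles to give 0, 25, 50 and 100% wild type at constant total protein. That shows directly whether your synthesis assay can resolve half activity.

If synthesis is still unreliable by week three, fall back on pumping plus growth yield on limiting glucose, around 3 to 5 mM. Yield gives a rough ranking and needs only a final OD, so it's also the best option if you lose your centrifuge slot.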